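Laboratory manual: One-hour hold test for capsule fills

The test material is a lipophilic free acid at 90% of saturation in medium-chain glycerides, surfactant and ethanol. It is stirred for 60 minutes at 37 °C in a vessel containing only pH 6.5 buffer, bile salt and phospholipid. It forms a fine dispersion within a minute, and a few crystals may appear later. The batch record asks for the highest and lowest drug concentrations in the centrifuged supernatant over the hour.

1. Check whether the fill will be digested. When lipase acts on a medium-chain fill near saturation, drug can briefly enter dense oil and precipitate and then partly return, which calls for a sample about 5 minutes after enzyme addition. This vessel contains no enzyme, so that trough cannot arise, and ordinary start and end sampling is appropriate.
2. Take the high sample as soon as dispersion is complete. Drug in fine droplets stays in the supernatant, and crystals have had little time to grow.
3. Take the low sample at 60 minutes. Under these constant conditions, crystallisation removes drug progressively, so the concentration should hold steady or decline.
4. Centrifuge both samples promptly at 9,800 g and 37 °C for 15 minutes. Identical handling makes the results comparable, and no lipase inhibitor is needed.
5. Assay an uncentrifuged portion, and report 100 × aqueous concentration / total concentration alongside each absolute value. Similar results at both times simply mean that little drug precipitated. Record the range as applying to dispersion, since that is what this test measures.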